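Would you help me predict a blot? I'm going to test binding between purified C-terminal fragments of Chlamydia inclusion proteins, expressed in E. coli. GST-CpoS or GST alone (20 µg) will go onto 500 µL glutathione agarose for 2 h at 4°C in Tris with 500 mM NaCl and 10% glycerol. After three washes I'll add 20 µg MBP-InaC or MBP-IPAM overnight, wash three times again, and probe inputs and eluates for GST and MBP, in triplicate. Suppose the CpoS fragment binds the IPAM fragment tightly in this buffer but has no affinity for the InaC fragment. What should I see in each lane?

Glutathione agarose retains the GST-tagged bait, and an MBP fusion survives washing only if it binds something on the beads. Your resin has far more capacity than 20 µg requires, so bait capture should be efficient. High salt could weaken some interactions, but you have specified tight binding in this buffer, so the IPAM complex should survive three washes.

The inputs should show each added protein at its expected size: GST near 26 kDa, GST-CpoS at that plus its fragment, and each MBP fusion at roughly 42 kDa plus its fragment.

On the anti-GST blot, both GST-CpoS eluates should show the fusion, and both GST-only eluates should show free GST.

On the anti-MBP blot, the GST-CpoS plus MBP-IPAM eluate should show a clear MBP-IPAM band. The GST-CpoS plus MBP-InaC eluate should be blank or at faint background, as should GST alone with either prey. All three replicates should show this pattern, with IPAM recovered only when CpoS is present.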